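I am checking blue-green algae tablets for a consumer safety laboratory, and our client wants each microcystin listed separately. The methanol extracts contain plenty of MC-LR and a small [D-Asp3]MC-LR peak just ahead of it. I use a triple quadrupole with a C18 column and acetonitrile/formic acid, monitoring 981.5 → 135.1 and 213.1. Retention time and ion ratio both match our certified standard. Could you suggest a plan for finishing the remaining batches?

Change your transitions first. MC-LR can bring along isomers of your analyte that lack an Adda backbone methyl. They can coelute with it and give both 135.1 and 213.1, inflating the result while your identity checks pass.

Recalibrate and rerun the extracts, quantifying on 981.5 → 539.3 and qualifying on 375.2, because these fragments locate the missing methyl. Confirm separation from [Dha7]MC-LR, which also gives 539.3 and elutes with MC-LR. Also record 553.3 and 361.2, the counterparts shifted by 14 Da. If both peak under your analyte, your earlier figures included those isomers.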